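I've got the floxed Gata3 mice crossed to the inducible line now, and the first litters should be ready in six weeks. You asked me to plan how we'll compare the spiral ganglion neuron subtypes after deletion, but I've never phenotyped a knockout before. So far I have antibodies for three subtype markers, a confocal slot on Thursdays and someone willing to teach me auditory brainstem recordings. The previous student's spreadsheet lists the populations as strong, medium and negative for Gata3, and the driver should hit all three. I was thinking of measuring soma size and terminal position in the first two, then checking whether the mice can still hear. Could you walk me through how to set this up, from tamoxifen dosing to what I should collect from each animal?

Your plan works, but measure all three populations. "Negative" may mean low Gata3, and your driver deletes there too. Even a little of a transcription factor can shape a cell, so that group could shift in the same direction as the other two. While you wait, check it with antibody or RNAscope, recording signal above background per cell, then compare against knockout tissue when available.

Aim for six to eight mice per genotype, of both sexes, using tamoxifen-treated Cre-negative floxed littermates as controls, plus a few treated Cre-only mice. For adults, a common starting dose is 75 mg/kg intraperitoneally for five days, at 20 mg/mL in corn oil, subject to your animal protocol. Pups need a different regimen. Pilot three mice and confirm Gata3 loss two weeks later.

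Record brainstem responses before dosing and four weeks afterward, using clicks and 8, 16 and 32 kHz tones. Measure wave I amplitude too, because thresholds can stay normal despite substantial synapse loss.

Collect tissue for regenotyping and both cochleae. Fix in 4% paraformaldehyde for about an hour and decalcify in EDTA for two to three days. Section one for Gata3, subtype markers, counts and soma size. Whole-mount the other for terminal position and synapses, using neurofilament, myosin VIIa, CtBP2 and GluA2.

Include a general neuronal label such as HuD, since losing a subtype marker can otherwise look like cell death. Score blind at matched cochlear positions, counting each mouse as one replicate.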